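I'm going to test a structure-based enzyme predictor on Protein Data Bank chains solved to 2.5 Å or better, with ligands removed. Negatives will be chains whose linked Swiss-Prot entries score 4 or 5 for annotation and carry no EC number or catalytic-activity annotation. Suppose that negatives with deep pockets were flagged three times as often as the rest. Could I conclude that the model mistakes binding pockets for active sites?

You'd be comparing error rates within a class defined by a gap in the paperwork. Such gaps conceal real positives, and if those gather in one subgroup, accurate detection looks like a weakness specific to that subgroup.

Active sites often lie in deep pockets, so any concealed enzymes would probably gather in exactly your suspect group. They could produce the excess, and you might then train away a feature that works.

For microbial Swiss-Prot proteins, a high annotation score and two empty enzyme fields don't establish the absence of catalysis. How much that affects solved structures needs checking in your own set. With predictions concealed, gather each chain's current name, family, Gene Ontology terms and cautions. Identify pseudoenzymes, inhibitors and noncatalytic subunits first, then grade all chains as enzyme, likely enzyme, uncertain or supported nonenzyme. Compare calls across grades, remembering that homology-based annotations can share the model's mistakes. Finally, repeat the pocket comparison among supported nonenzymes, with and without the uncertain chains. If your explanation is right, the excess should persist there.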